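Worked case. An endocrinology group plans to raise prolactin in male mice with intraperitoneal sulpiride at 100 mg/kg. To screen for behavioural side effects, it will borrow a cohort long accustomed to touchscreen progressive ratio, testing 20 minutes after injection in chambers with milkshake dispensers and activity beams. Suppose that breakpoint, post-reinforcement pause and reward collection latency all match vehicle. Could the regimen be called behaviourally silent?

Begin by asking how varied the evidence really is. There are three measures, but all sample one overlearned sequence. If that sequence is unusually tolerant of a treatment, all three will miss the effect together. Such tolerance occurs with marginal dopamine blockade, probably because heavily trained responses to cues become resistant while exploration remains susceptible.

Working at the screen, collecting the milkshake and resuming work all belong to the sequence. Ambling around the chamber does not. The proposed screen therefore understates side effects, and the group might later attribute reduced exploration to prolactin without considering motor suppression by the drug.

The supportable conclusion is only that trained performance is intact. Under this regimen, spontaneous activity can fall by roughly 30% with all three measures unchanged. The group should retrieve the beam counts, divide each by session duration, since mice quit at different times, and compare front and rear rates separately with vehicle. A fall at both ends would suggest general motor suppression. It would not prove an action in the brain, but it would rule out calling the regimen silent.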